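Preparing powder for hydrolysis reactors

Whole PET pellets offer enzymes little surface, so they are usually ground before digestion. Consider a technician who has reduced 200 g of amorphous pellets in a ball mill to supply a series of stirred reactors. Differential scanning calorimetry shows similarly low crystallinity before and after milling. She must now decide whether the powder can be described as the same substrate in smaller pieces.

Compare the height of the glass-transition step in powder and pellets before declaring them equivalent. Crystallinity lumps together two noncrystalline populations: a readily hydrolyzed mobile amorphous fraction (MAF) and a more resistant rigid one (RAF). Grinding can convert the former into the latter, and only the former produces the step.

Use triplicate first heatings with heat capacity calibrated. Extend the baselines on either side of the transition to its midpoint, then divide their separation (W/g) by the heating rate (K/s) to get ΔCp. With the melting and cold-crystallization enthalpies, calculate:

MAF = ΔCp/(0.405 J/(g·K))

Crystallinity Xc = (ΔHm − |ΔHcc|)/(140 J/g)

RAF = 1 − Xc − MAF

All three should match the pellets. If MAF has dropped and RAF has grown beyond measurement uncertainty, reject the powder and mill fresh pellets, pre-frozen in liquid nitrogen and kept cold.

Affected powder might give only half the conversion, although the evidence is thin and particle size may contribute. To check locally, digest pre-frozen and uncooled powders from one sieve fraction and see whether product release follows MAF.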